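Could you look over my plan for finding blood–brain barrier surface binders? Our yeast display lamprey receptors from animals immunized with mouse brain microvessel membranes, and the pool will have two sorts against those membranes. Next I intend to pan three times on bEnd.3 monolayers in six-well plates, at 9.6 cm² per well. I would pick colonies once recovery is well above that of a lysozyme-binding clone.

Add a subtraction on bEnd.3 matrix before the cells in all three rounds. Libraries like yours can initially be recovered about threefold better on decellularized matrix than on live cells, and outperforming the lysozyme binder won't tell you which yours prefers.

Take spare wells to about 90% confluence, then culture for 4–6 days with 5% dextran sulfate of about 500 kDa. Decellularize without enzymes and verify that matrix remains.

Working at 4°C, block these wells and normally grown confluent monolayers in PBS with 1% BSA for 30 minutes. Rock about 8.2 × 10⁶ induced yeast per matrix well for two hours. Collect the free yeast with two washes and transfer them at once to the cells. Rock for two hours, wash three times, and harvest the attached yeast.

Calculate recovered over applied yeast for both substrates each round. Cells can lead by more than tenfold by round three, though subtraction's share of that gain has never been separated from that of cell selection. Use the cell-versus-matrix comparison to decide when to pick colonies.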